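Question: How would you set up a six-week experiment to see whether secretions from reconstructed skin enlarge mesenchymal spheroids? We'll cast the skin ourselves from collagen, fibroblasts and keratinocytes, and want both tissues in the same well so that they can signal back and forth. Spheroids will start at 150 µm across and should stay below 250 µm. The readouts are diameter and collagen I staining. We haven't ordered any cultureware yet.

Best answer: Necrotic cores are what people usually warn about, but they are unlikely in spheroids that small. Think instead about having a mobile population living for weeks near the thing you measure. Given time, cells may end up outside their assigned compartment, and whatever they land on seems to have grown.

A coat of dermal fibroblasts would make your spheroids wider and richer in collagen I, which is just the result you hope to credit to secretions. The spheroids could look perfectly healthy throughout.

Buying fine membranes doesn't settle this. Even with each tissue in its own 0.4 µm standing insert, fibroblasts from a skin model can reach the other insert and bury its contents in cells and matrix by the end of week three. How they travel is unknown, and not every lab sees it, so design the experiment to tell you. These precautions are reasoned, though not yet validated.

Give the fibroblasts a stable fluorescent label before casting. Use separate inserts, and consider moving them to fresh plates at each feed, in case cells cross the floor. Pair some skin with empty inserts, and examine floors, walls and spheroids every week. At harvest, image the spheroids undisturbed, stain both membrane faces for nuclei, and look for label in the spheroids' outer layers before interpreting diameter. Also run a group in filtered conditioned medium. Enlargement there would support a soluble effect, while its absence could simply mean that the factors are unstable or that two-way signaling is needed.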